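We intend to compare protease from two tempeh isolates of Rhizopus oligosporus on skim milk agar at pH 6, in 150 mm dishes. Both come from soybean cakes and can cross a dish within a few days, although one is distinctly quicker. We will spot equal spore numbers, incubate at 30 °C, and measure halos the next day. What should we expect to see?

You will be measuring the lead that a spreading effect holds over its spreading source. When the source is fast, that lead can vanish even though production is high.

I suspect that you will see thin halos or none, as hyphae cover the digested milk, and that the quicker isolate will look unfairly weak. An even earlier reading may precede any useful build-up of enzyme.

Aspergillus oryzae poses this problem, and three days at 30 °C followed by seven at 4 °C reveals its halo, because growth halts while proteolysis persists. Pilot that approach with your isolates, shortening the warm phase to leave ample bare agar. Mark the edges and refrigerate for a week, protected from drying. Adopt one schedule for both only if neither passes its mark, a known producer clears beyond its edge, and blank agar remains opaque.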